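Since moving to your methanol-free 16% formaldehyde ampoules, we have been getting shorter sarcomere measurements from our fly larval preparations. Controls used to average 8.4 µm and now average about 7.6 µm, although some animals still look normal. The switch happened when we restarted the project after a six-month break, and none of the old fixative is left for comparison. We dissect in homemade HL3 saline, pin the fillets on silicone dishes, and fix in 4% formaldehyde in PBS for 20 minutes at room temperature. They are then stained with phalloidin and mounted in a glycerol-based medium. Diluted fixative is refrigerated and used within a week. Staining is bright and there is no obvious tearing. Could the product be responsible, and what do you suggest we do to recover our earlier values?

The fixative could contribute, but the likelier cause is muscle contraction before or during fixation. That would explain bright, intact preparations with only some animals measuring normally.

Check your saline against the old records first. Standard HL3 contains 1.5 mM calcium, and you may previously have used a calcium-free version. Make fresh calcium-free HL3 with 1 mM EGTA, dissect in it and leave the fillets in a fresh change for five minutes. Fix them while still pinned, using formaldehyde diluted that day in calcium-free PBS.

Pinning tension also drifts after a break, so compare fillet lengths with your old images. Confirm that larval stage and muscle identity match, and remeasure an old image to check the analysis. Smaller third instars and Tubby larvae, including TM6B carriers, can also have shorter sarcomeres. This may not hold in your stocks, so check whether the short values come from small or squat animals, and if so use non-Tubby larvae of your earlier size.

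To separate the causes, have one person compare current and EGTA saline, each with our formaldehyde and a borrowed alternative, ideally your previous type. Use about five similarly sized larvae per group and dilute both fixatives fresh. Recovery with EGTA points to contraction, while recovery everywhere suggests the stored dilution. If all groups stay short, revisit pinning, staging and size.

If only our product gives short values, send us the lot number and results, and use the alternative meanwhile. Collect new controls under whichever protocol you adopt, since the old 8.4 µm also depended on preparation.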